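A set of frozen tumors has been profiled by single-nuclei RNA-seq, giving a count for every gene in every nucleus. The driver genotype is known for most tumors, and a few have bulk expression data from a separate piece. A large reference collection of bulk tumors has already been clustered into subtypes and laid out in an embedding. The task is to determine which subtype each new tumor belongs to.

The usual approach sums all nuclei to imitate whole tissue, but it wrongly assumes that recovered nuclei mirror each cell type's share of bulk RNA.

Ignoring platform effects, write bulk expression as B = pT + (1 − p)N, where T is neoplastic expression, N is normal expression and p is the neoplastic share of RNA. Pooled nuclei give S = qT + (1 − q)M. Tissue sampling, nuclear recovery and RNA content make q differ from p, and the normal mixture M differ from N. Pooling therefore need not recover B. It displaces the profile from T by (1 − q)(M − T), toward references rich in similar normal cells. If subtype identity resides in T, we should estimate T directly.

1. Identify neoplastic nuclei from markers and inferred copy-number changes. Exclude stromal, immune, adjacent normal and diploid supporting cells.
2. Sum their raw counts per tumor as the primary profile. Keep an all-nuclei comparison and record the neoplastic fraction.
3. Quantile-normalize each set to the reference's log-scale distribution.
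4. Fit each reference gene against batch and genotype, giving zero weight to samples of unknown genotype or mostly normal tissue. Across new tumors of known genotype, compute offset = mean(observed − reference expectation for that genotype). Subtract it throughout that set.
5. Keep the variable genes that defined the clusters. Impute missing ones from the mean of about 15 nearest bulk samples by cosine distance.
6. Center genes as in the reference, project into its fixed embedding, and assign labels from neighbors.

When calls conflict, favor the neoplastic one and inspect the abundant normal cells. Resample scarce neoplastic nuclei, leaving unstable calls unassigned. Treat clusters defined by adjacent normal tissue as contamination.

The argument may fail if stroma or immune expression defines the subtypes, and results across labs are mixed. Test both constructions against your matched bulk samples, markers and centroid correlations. Genotype agreement is not fully independent after step 4.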